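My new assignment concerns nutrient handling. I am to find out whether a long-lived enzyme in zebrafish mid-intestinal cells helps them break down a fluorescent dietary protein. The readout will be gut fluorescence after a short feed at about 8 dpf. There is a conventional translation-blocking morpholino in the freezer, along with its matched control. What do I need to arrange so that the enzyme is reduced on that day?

An egg injection would be fading by then. Plain morpholino in the water partially knocks down gut targets in 6 dpf zebrafish, so I can try that on this enzyme. Existing protein must decay, which makes the usual 24 hours look short. Forty-eight hours partially lowers GFP and gives me a starting point to adjust. Unchanged fluorescence won't clear the enzyme, because enough may remain. I'll start larvae in 20 µM oligo at 6 dpf, put siblings in matched control, and feed at 8 dpf with both oligos still present.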